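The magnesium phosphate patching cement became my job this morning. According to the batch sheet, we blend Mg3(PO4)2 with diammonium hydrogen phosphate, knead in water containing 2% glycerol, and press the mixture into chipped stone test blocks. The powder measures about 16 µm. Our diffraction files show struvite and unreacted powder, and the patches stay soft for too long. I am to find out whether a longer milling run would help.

Does the glycerol matter here? Fine powder can suppress struvite when glycerol is the whole liquid and water has to enter afterwards, apparently because the fines impede it. Our liquid is 98% water and is kneaded right through the batch, so I have no such reason to stay coarse.

I will take the ordinary route and increase surface area. I will mill to roughly half the present size, keep the recipe unchanged, and compare setting time and phases with the old batch, making sure there is still time to shape a patch.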